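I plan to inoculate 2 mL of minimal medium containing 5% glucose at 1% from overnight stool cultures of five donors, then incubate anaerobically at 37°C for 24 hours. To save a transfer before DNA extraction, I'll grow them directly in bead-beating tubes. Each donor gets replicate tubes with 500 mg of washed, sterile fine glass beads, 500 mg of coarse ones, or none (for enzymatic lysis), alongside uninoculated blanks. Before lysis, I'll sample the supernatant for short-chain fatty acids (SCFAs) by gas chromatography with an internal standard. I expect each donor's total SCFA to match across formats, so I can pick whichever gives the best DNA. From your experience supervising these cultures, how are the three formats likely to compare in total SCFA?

I have no supervising experience to draw on, but the set-up gives some guidance. Your GC will register the net concentration of SCFAs left in the liquid after 24 hours, so the beads could matter by changing either recovery or fermentation.

Recovery looks safe. Short, water-soluble acids bind little to glass, the beads don't dilute the 2 mL you add, and your blanks and internal standard cover contamination and analytical losses.

Would equal glucose force equal production? At 5%, or about 280 mM, it should be in excess, with acidification stopping growth first. That might pull the totals together, but lactate also lowers pH and isn't normally counted as an SCFA. Cultures can therefore stall at the same pH with different totals, depending on which organisms dominate.

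That makes the beads part of the habitat. Your 500 mg occupies about 0.2 mL, giving roughly 120 cm² of surface if the diameter is 0.1 mm, or 12 cm² at 1 mm, against about 10 cm² of wetted tube. Fine beads thus add a large area for attachment, plus narrow pores where settled cells experience local acid and nutrient gradients and can cross-feed. Washing and sterilising remove none of this, and uninoculated blanks cannot reveal it.

I therefore wouldn't expect the totals to match reliably. My best guess is that fine beads give the most SCFA, with coarse beads closer to the bead-free tubes, although findings on such particle effects differ between labs. The direction is less certain than the risk of a difference, since poor exchange within the bed could suppress production, and donors may respond differently. Choosing by DNA quality could then also mean choosing a different community.

Grow all the cultures without beads, sample for SCFAs, and add the beads only at lysis. You can still use the same tubes and save the transfer.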